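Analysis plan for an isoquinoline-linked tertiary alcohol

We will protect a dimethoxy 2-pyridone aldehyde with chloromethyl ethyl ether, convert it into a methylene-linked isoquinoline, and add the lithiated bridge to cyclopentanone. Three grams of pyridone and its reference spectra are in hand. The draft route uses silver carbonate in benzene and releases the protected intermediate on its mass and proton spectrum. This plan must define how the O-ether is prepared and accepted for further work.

The customary choice of silver in a non-polar solvent can give exclusively the N-isomer with this electrophile, and the proposed checks would pass it. Both isomers share a mass and can show a singlet near 5.7 ppm.

We will therefore omit silver. A trial portion in dry DMF (0.3 M) will receive DIPEA (2 equivalents), then chloromethyl ethyl ether (3 equivalents), handled as a volatile carcinogen. After 3 hours at room temperature, we will add water, extract with ethyl acetate and measure the crude isomer ratio by NMR. Chromatography will start with 9:1 hexanes/ethyl acetate.

We anticipate roughly 4:1 in favour of oxygen, but the precedent is narrow. If selectivity is poor, solvent polarity will be varied first.

Acceptance requires a protecting-group methylene carbon near 91 ppm. A signal at 71–78 ppm, with HMBC correlations from its protons to both carbons flanking nitrogen, will mean repeating the protection. The N-isomer can turn purple with LDA yet give no adduct, so lithiation will be judged by product formation alone.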